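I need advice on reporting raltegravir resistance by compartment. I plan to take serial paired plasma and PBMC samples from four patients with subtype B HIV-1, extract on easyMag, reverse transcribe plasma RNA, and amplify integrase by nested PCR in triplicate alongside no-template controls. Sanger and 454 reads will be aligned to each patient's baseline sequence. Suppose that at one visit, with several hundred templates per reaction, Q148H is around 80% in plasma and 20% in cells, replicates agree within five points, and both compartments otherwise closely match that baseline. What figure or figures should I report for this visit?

Consider where each molecule has been. A plasma genome left a recently infected cell within the past few hours, so it reflects what is succeeding under raltegravir now. A provirus may have sat in a resting cell since long before treatment. Extraction preserves both histories, and without reverse transcription the cell assay reads DNA. Resistant plasma alongside mostly wild-type cells is therefore expected.

Could a molecule have strayed in from another patient? Nested PCR allows that, but a 60-point gap would require a swap or a dominant contaminant, which would bring its own integrase polymorphisms. Both compartments matching this patient's baseline makes that very unlikely. Nor is your molecule one of a lucky few, since several hundred templates give sampling errors of roughly two to three points, consistent with your replicates.

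Report two figures: Q148H at about 80% in plasma RNA and about 20% in PBMC DNA, each from the 454 reads with its replicate range and template input. Do not average them. Plasma describes the currently replicating virus and indicates raltegravir resistance, while the cell figure describes total viral DNA, including archived, defective and unintegrated forms, and does not imply retained drug susceptibility.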